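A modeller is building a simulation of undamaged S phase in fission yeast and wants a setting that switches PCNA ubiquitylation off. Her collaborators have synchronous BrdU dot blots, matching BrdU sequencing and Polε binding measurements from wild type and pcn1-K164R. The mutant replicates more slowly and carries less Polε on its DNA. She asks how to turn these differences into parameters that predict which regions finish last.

Start with what generates the difference:

K164R defect = effect of lost modification + effect of altered protein.

The switch should represent only the ubiquitin part of the first term. Deleting the ubiquitin ligase Rad18 leaves bulk speed almost intact, and bound Polε holds up without either Rad18 or the SUMO ligase Pli1. The second term therefore probably dominates both measurements, and fitting them would simulate a faulty clamp.

Calibrate on rad18Δ instead, keeping effects that K164R shares and that combining the mutations does not worsen. Published findings conflict, so have the collaborators verify these relationships first.

Sequencing gives each bin's share of synthesis, so recover its replicated fraction as f = G × E/E_final. Here E is depth-normalised enrichment over unreplicated input, and G is dot-blot signal divided by its final value. Fit f against G with a cumulative normal, and tune the switch to the strain differences at G = 0.25, 0.5 and 0.75.

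Expect a delay in late regions between origins. Reduced loaded PCNA and additional single-stranded gaps in rad18Δ would corroborate it.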